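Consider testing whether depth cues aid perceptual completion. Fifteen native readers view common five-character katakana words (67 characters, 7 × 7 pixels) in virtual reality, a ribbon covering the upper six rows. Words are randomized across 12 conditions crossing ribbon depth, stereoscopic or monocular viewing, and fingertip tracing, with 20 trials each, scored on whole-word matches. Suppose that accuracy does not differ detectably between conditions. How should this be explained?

Perceptual completion joins visible fragments across an occluder. Placing a ribbon stereoscopically in front can help because the visual system assigns the cut edges to the ribbon and treats the strokes as continuing behind it. Depth supplies no information about which strokes are hidden, however, so enough of each character must remain visible to constrain its shape.

Here the ribbon hides six of seven rows, leaving one line of seven pixels per character. That line shows where strokes reach the bottom, but almost nothing about their direction, and there are no fragments above the ribbon to join them to. Many katakana end in a similar one- or two-pixel tail, and the marks distinguishing voiced from unvoiced characters sit at the top, completely hidden.

Could familiarity with the words make up the difference? It helps when several characters are recognizable and the rest can be inferred, but here most positions are ambiguous at once. As a rough illustration, identifying each character 30% of the time would give only about 0.2% correct on five-character words. Even a tenfold gain from vocabulary would leave less than one correct answer per 20 trials. Randomizing words spreads this difficulty evenly without reducing it, and tracing the ribbon reveals nothing more about the characters.

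The most likely explanation is therefore a floor effect: the words are almost unreadable in all 12 conditions, leaving no room for differences to appear. Overall accuracy close to zero would confirm this. The result would not show that depth or touch is irrelevant to completion.

To test that question, use a narrower ribbon across the middle of the characters, leaving strokes visible above and below. Adjust its width in a pilot until baseline whole-word accuracy is roughly 40–60%, then repeat the comparison with fresh words.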